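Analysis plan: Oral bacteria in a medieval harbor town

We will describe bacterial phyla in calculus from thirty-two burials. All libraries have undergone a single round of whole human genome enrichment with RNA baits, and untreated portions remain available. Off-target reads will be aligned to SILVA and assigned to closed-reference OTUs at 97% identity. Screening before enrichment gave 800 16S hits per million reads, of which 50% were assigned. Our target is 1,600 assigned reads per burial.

Sequencing depth. We will provisionally allocate eight million reads per library, twice what screening alone suggests. Enrichment can halve OTU assignment despite an undiminished 16S proportion, human content under 1%, and longer human fragments. None of these measures will therefore serve as evidence of adequate yield.

Expected yield is N × p × r, where N is the captured 16S count, p is the shotgun assignment rate, and r is the ratio of captured to shotgun rates. Here, 6,400 × 0.50 × 0.5 = 1,600.

Calibration. Because r = 0.5 has narrow support, five libraries will first be sequenced in both forms and analyzed identically. We will record 16S proportion and assignment rate separately and revise the allocation using the measured r. Duplication will be assessed before any additional sequencing. If assignment declines, rejected reads will be screened for host sequence, low complexity, and chimeras.

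Comparison. Assigned counts will determine rarefaction depth. We expect paired phylum profiles to agree at equal depth. Finer ranks, diversity, and function will each require validation before enriched and untreated data are pooled.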